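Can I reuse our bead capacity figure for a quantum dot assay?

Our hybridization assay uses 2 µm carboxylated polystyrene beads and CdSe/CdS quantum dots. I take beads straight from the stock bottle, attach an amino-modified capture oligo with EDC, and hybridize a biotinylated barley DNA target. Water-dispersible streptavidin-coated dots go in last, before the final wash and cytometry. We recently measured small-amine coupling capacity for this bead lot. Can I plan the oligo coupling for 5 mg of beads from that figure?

Best answer: Yes, use the figure you have. A stock-bead value becomes unreliable when oleate-capped dots are loaded into the beads before conjugation. Those dots accumulate at the surface and probably obstruct carboxyls, even though titration may look as good as ever. Such beads need their own measurement with a reporter that is bound, released and read in solution.

Your dots arrive after the oligo is attached. The beads you activate are the same material you characterized, so you can proceed normally.

1. Multiply your capacity in nmol/mg by 5 mg to get the total sites available to a small amine. This is a ceiling, since DNA is larger and will occupy fewer of them.
2. Divide off some small pilot portions and choose several oligo inputs. Keep one portion without EDC to show how much DNA merely sticks.
3. Wash the beads into MES at pH 5 and activate them with excess fresh EDC and sulfo-NHS. Keep Tris and other competing amines out of the buffers, including the oligo stock.
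4. Remove the activation mixture, transfer to phosphate at pH 8, and add the oligo promptly, because the activated groups hydrolyze in water. Mix gently overnight.
5. Wash away free oligo, then quench and block as you normally would for this assay.
6. Hybridize a fixed amount of target to each portion, wash, stain with the streptavidin dots, and wash again. Include a sample without target to show background staining.
7. Compare the samples on the cytometer. Choose the lowest oligo input that gives the best separation from background, and use the same ratio and concentrations for the remaining beads.

There is no reason to discount the capacity or to measure it again because of the dots. Recheck it when you ordinarily would, such as on opening a different lot.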